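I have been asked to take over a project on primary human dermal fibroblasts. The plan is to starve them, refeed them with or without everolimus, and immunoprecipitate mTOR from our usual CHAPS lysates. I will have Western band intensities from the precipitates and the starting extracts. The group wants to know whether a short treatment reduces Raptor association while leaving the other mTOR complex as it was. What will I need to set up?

A co-IP band reflects how much protein was extracted, how much mTOR the beads caught, and how much partner stayed attached through lysis and washing. I care about the last of these, so I need a denominator that accounts for the mTOR I recover.

Rictor would be a poor choice. In starved, refed 3T3 cells lysed in digitonin, two hours of everolimus lowers its recovery along with Raptor's, although phospho-AKT S473 is spared. That is not established for human fibroblasts in CHAPS, but a similar drop would hide part of my Raptor loss. Normalizing to mTOR costs little, and our question depends directly on whether Rictor stays bound.

1. I will prepare starved, refed vehicle and refed drug dishes. Starvation will last 12 hours, with 40 nM everolimus present for the last hour and one further hour of refeeding.
2. I will run four independent matched sets, because one Western could miss a modest decline.
3. I will reserve inputs, precipitate mTOR from equal amounts of protein, and probe both fractions for mTOR, Raptor and Rictor.
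4. I will divide each partner by precipitated mTOR, then divide the treated ratio by its matched vehicle ratio. If mTOR and its partners fall proportionally, I will check extraction and capture.
5. I will compare both refed groups with the starved dishes, to separate prevention of any refeeding rise from a fall below baseline.
6. I will read signaling from phospho-S6 and phospho-AKT S473 in the same inputs. Steady phospho-AKT cannot stand in for the Rictor measurement.

If Rictor per mTOR holds across the pairs while Raptor falls, I will tell the group that the detectable loss is confined to Raptor in these cells. If both fall, I will report reduced recoverable association of both, and describe AKT signaling from its own blot.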